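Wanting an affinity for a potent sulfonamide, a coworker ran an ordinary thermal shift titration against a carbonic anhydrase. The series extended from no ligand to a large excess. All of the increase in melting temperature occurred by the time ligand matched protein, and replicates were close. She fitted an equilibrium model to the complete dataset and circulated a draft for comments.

The draft's Kd is probably too high. Her model expects Tm to grow with excess ligand, so each additional dose on the flat stretch drags the estimate toward weaker binding. Flatness from 1:1 need not mean precipitation or a covalent bond. Slow dissociation is a plausible, unproven cause.

Provided binding is noncovalent, she should base the estimate on the point where saturation begins. Locating it takes an accurate active protein concentration, Pt, and fine spacing from half to twice that amount. With that point's total ligand, Lt, and Tm, and the ligand-free midpoint T₀, she can calculate in kelvin and molar units:

ΔGu = ΔHu(1 − Tm/T₀) + ΔCp[Tm − T₀ − Tm ln(Tm/T₀)]

Ku = exp(−ΔGu/(R·Tm))

Kd(Tm) = Lt/(Ku − 1) − Pt/(2Ku)

ΔHu and ΔCp are the fixed unfolding enthalpy and heat capacity change. A van 't Hoff correction with the binding enthalpy gives Kd at the reporting temperature.

Experience with this procedure is limited. She should redo it at pH 5, with appropriate unfolding parameters, and multiply each Kd by the fractions of deprotonated sulfonamide and of enzyme carrying zinc-bound water at that pH. These intrinsic constants should fall within about twofold, or the draft must call the value unconfirmed.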